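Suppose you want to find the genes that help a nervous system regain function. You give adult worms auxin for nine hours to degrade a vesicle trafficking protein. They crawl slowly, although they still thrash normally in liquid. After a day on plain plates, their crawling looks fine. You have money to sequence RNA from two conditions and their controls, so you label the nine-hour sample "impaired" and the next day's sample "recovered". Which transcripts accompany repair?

Before you pay for sequencing, you have to earn those labels. Protein can remain low for days after auxin is gone, and some behaviours take many hours to register its absence. Your "recovered" worms might be losing the ability to thrash just as their crawling returns. Your supposed repair genes would then include responses to a developing defect.

So begin by timing each behaviour's decline under uninterrupted auxin, over roughly 1 to 24 hours. Stagger the starts to test adults of equal age. Don't substitute larvae, because even the order of failure can differ between stages.

Now measure protein after your nine-hour pulse, and count all the hours it stays low, including those on plain plates. Does thrashing's onset fall after removal but within that period? Then it may worsen during washout. Check by scoring both behaviours at removal and one and two days later, beside age-matched controls.

Only then choose your samples. Use the shortest pulse that impairs crawling, confirm protein return for that pulse, and label each sample by what each behaviour is actually doing.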